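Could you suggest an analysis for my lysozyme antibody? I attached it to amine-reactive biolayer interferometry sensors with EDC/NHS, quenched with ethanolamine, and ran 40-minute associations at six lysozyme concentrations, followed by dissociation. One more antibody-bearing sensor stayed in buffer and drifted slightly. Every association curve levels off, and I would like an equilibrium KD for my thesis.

Long plateaus can mislead when protein A or an Fc receptor holds the antibody, because antigen binding sometimes accelerates release beyond what a buffer reference shows. Your EDC/NHS coupling is covalent, so that route of loss is absent and the standard analysis applies.

Align the baselines, subtract the buffer sensor, and average the response over each plateau. Fit Req = Rmax·C/(KD + C), where Req is that average, C is lysozyme concentration, and Rmax is the saturating response. Check the residuals and that your concentrations bracket KD, then report it with its uncertainty.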